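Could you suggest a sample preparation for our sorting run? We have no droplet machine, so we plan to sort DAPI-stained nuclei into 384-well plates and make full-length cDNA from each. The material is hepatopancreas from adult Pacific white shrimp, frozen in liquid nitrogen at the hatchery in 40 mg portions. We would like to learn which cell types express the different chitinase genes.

Use a buffer without detergent. The usual Tween-20 extraction can destroy these nuclei well before they reach any instrument, because freezing and thawing in buffer has already exposed them. Sorting cannot repair that damage.

1. Chill 1 mL of 75 mM NaCl, 5 mM Tris-HCl (pH 7.5), 0.5 mM CaCl₂, 11 mM MgCl₂ and 0.01% BSA, and add one portion while it is still frozen.
2. Snip for one minute, then pipette for 30 seconds each with a P1000 and a P200.
3. Without incubating, pass the suspension through 40 µm and then 20 µm mesh to protect the nozzle. Rinse with 1 mL of the same buffer.
4. Add 3 mL of wash, containing the same salts and Tris with 40 U/mL RNase inhibitor. Spin at 500 g for five minutes at 4°C.
5. Resuspend in 800 µL of wash, stain and sort singlets.

These are working settings with only qualitative support. Inspect a spare preparation microscopically before filling plates, since damaged nuclei also bind DAPI.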